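A rising correlation between two super-resolution images is easily read as two proteins coming together. But a scarce protein gives a speckled image, whose noise probably suppresses the correlation. Simply making more of it could raise the score.

Gait analysis invites a similar error. Mice with spinal compression can take shorter steps despite having better motor capacity, probably because they hurt more. Both scores appear to answer to a second trait as well as the intended one.

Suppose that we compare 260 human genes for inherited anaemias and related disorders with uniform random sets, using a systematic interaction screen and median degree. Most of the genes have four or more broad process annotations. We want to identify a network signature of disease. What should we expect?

Again the groups differ in a trait that contributes to the score. Versatility takes the place of abundance or pain, and genes with many functions have more partners. Expect a higher degree, and a probable overestimate of the part due to disease.

Disease genes occupy functions with distinctive network positions, which neither systematic screening nor degree matching accounts for. Changing the assay, as one can for images or mice, won't help. Build 1,000 non-disease sets with the same functional composition. Since each gene contributes to several terms, start randomly and accept only swaps that bring the term counts closer. Check that the mean number of terms per gene matches, then measure what gap remains.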